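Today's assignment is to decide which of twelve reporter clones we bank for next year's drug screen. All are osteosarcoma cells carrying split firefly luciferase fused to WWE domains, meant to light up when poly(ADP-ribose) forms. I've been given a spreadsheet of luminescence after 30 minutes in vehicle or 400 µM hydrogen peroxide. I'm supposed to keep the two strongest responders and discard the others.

Ranking this sheet could send our best clones to the bin. At 400 µM, peroxide suppresses the light, so good sensors can pass for duds. The response normally grows only from about 12.5 to 50 µM.

I'll keep everything and retest at 25 µM for 30 minutes, after a quick titration confirms that this lies below our cells' peak. Cells with the nonbinding R163A WWE mutation will go on the same plate. If they stay flat, I'll rank clones by mean treated over mean vehicle signal. If they dim along with the clones, I need less peroxide.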